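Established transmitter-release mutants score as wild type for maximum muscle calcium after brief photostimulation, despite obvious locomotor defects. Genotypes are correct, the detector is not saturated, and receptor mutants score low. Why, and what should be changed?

Most likely, peak muscle calcium is not reporting how much transmitter was released. Even severe vesicle-loading or priming mutants can reach a normal peak, probably because muscle compensates for chronically low input by becoming more excitable. They can also contract as much as wild type, or more. Their defect shows as earlier fatigue under sustained stimulation, presumably as usable vesicles run out. A strong stimulus may also drive a near-maximal signal despite reduced release, and the indicator can saturate while the detector remains in range. Low scores in receptor mutants show that you can detect a postsynaptic failure, but do not validate the assay for presynaptic defects.

Change the stimulus and the score. Record a baseline, then hold the blue light on for about 120 seconds for pooled worms (single animals peak and fade several times faster). Keep it on even with a slowly closing ChR2 variant, which yellow imaging light closes. Subtract the blue-light offset, divide each ΔF trace by its own peak, and average a late window, where fatiguing mutants should score lower. Try 90 to 120 seconds, adjust it on pilot controls, then fix it and validate on fresh ones, since alleles may differ. Keep amplitude and time to peak too, as weak or delayed responses can look sustained after normalisation. Loading, priming and recycling defects can all cause fatigue, so it won't identify the mechanism.

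Also reanalyse your existing traces for latency, rise rate and decay, and test recovery after a rest. To check for a ceiling, run a light series over roughly a hundredfold range, varying pulse length too, and compare it with direct muscle activation, using graded levamisole or muscle-expressed ChR2. Mutants that separate only in dim light, with normal direct responses, point to a ceiling. Exaggerated direct responses point to compensation. Check raw baseline fluorescence as well, because lower resting calcium can inflate ΔF/F.

Try this on wild type, one release mutant and one receptor mutant, matched for age and retinal, over three days. Include controls without retinal and a bleaching control, since photobleaching resembles fatigue. If the release mutant still does not separate, use aldicarb resistance alongside levamisole sensitivity for screening, and evoked postsynaptic currents for a direct measure of transmission.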